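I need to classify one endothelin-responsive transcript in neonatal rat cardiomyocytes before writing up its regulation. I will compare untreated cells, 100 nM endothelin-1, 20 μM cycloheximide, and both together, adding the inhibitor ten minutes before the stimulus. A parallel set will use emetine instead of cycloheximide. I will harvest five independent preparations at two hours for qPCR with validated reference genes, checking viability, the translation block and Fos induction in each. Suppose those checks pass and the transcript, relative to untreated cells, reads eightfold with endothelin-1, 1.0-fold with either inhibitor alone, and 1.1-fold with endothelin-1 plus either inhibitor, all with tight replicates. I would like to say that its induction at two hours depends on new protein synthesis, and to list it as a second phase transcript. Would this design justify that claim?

An eightfold induction that falls to 1.1-fold has been almost entirely abolished, and with tight replicates from five preparations I am not worried about chance. What matters is whether the inhibitors could remove that signal by some route other than preventing protein synthesis.

Dying cells would fail to respond, but viability is checked in every preparation. A drifting reference gene could distort the ratios, but mine are validated, and the inhibitors alone leave the reading at 1.0. Ten minutes is a short pretreatment, yet these drugs act quickly and I will have confirmed the block. Cycloheximide has side effects on signaling, but emetine is chemically different and acts at a different ribosomal site, so the same result with both points to their shared action on translation. Fos induction adds evidence that the cells can still mount an immediate early response, although it cannot vouch for every branch of endothelin signaling.

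Could the transcript be made normally and then destroyed faster in the presence of the drugs? Elongation inhibitors generally stabilize messenger RNAs, and faster decay should also tend to lower the basal level, which has not moved. That unchanged baseline also shows that the drugs have not raised the transcript so far that endothelin has nothing left to add. I see no support for either explanation.

My measurement is of RNA abundance, so it cannot tell me whether the required protein drives transcription or protects the message. Nor can it distinguish a protein induced by endothelin from a short-lived one that must be continually replaced. Both possibilities still involve a need for new protein synthesis, however, and my claim names no mechanism. Second phase is an operational category, resting on just this sensitivity to translation inhibitors.

If the results come out as supposed, I can be confident in the classification without adding an experiment. I will write that induction at two hours depends on new protein synthesis, and list the transcript as second phase by that criterion.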